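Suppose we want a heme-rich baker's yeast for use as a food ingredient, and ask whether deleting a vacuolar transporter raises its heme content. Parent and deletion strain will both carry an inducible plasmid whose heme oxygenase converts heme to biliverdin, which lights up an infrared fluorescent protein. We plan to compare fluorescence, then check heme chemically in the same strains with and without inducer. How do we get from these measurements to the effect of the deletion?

Start with what each sample contains. Let W and M be heme per unit biomass in parent and mutant without the sensor. The quantity we want is R = M/W.

Let the induced sensor multiply the parent's heme by a and the mutant's by b. Even a perfect assay then returns R × b/a. This equals R only if the sensor changes both strains by the same factor. If R exceeds one and b/a falls below 1/R, an excess appears as a deficit.

Chemical confirmation samples those same cells, so it also returns R × b/a. Withholding inducer merely substitutes new factors, giving R × b′/a′, because a leaky promoter still supplies oxygenase. Neither check isolates R.

Nor can we assume that the factors cancel. The Pseudomonas aeruginosa ΔphuUV mutant has less heme than wild type when both carry a heme oxygenase sensor, induced or not, and more when neither does. Our yeast might or might not behave that way, so we need R directly. The procedure follows.

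1. Grow each strain with the empty vector, with the uninduced sensor and with the induced sensor. Use about four biological replicates per group, matching medium, heme supply and harvest time.
2. Apply one chemical assay to all six groups. Heat samples in oxalic acid, read porphyrin fluorescence, subtract an unheated blank and divide by biomass.
3. If a second measurement is wanted, use pyridine hemochrome. The two assays can point in opposite directions, in which case the direction remains unsettled.
4. Divide mutant by parent within each condition. The empty-vector pair estimates R, and the other pairs show whether the sensor shifts it.

Matching ratios would justify using fluorescence for this deletion under these conditions, while another deletion would need its own comparison. A clear shift or flip would leave us relying on sensor-free cells. We will advance this yeast as heme-rich only if its empty-vector ratio is convincingly above one.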